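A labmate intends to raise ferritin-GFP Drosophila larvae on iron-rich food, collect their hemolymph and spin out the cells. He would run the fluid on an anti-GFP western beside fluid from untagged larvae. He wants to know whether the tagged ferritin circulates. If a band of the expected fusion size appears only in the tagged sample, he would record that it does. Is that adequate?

He should run the blot as planned and accept that reading. Ferritin-GFP becomes a poor guide when a recipient tissue's lack of signal is taken to mean it received no iron. Cultured fly prothoracic glands with AGBE knocked down, for instance, lose signs of iron starvation in such hemolymph without acquiring detectable GFP.

His sample is the hemolymph itself, and his question concerns only the tagged protein, which these blots detect. A correctly sized band missing from the control answers it, so he can record that tagged ferritin circulates.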